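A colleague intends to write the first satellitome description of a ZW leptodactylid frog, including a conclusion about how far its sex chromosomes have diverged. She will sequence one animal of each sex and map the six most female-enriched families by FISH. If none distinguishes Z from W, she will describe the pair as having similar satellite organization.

That selection cannot support her conclusion. Abundance ratios ignore position and include autosomal copies, so they can miss families on different arms of Z and W, conceal W clusters, and favor autosomal polymorphisms. Support for each is narrow, chiefly one family in one frog.

She should first map her top hit and two or three plentiful families near 1, considering the most abundant, in several frogs per sex, including both sequenced animals. She should judge divergence only after comparing signal position and strength, and restrict her conclusion to the families mapped.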